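Sizing chromosome-end fragments on a gel is meant to measure telomeres, the repeats that cap chromosomes. Each fragment also carries neighbouring DNA, as far as the nearest enzyme cutting site. In mice that stretch is long, so short telomeres appear far longer than they are.

Total iron assays are meant to measure magnetic nanoparticles. After warm citric acid treatment, however, much of the iron can be dissolved or in tiny fragments, and particle mass is overstated. Each method includes material that it cannot tell from its target.

**Apply it**

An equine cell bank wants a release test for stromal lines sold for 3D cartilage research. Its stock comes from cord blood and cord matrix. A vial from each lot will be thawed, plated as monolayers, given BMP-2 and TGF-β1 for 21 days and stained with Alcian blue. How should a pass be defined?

A dye, too, can report more than its intended target, inflating the estimate.

| Total | Wanted | Also counted |
|---|---|---|
| Fragment length | Telomere | Neighbouring DNA |
| Iron | Magnetic particles | Etched iron |
| Blue stain | Deposited matrix | Stain within cells |

Lines that perform poorly in 3D can stain about as deeply as good ones, with the colour held intracellularly. An intensity threshold would release them. Although the telomere excess can be estimated and subtracted, uninduced wells supply no such correction for cellular staining that arrives with induction.

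Define a pass by where the stain sits. Stain at pH 1 and pair brightfield with phase contrast images of coded wells. Require extracellular blue reproducibly above uninduced controls, and leave dense clumps unresolved unless their edges show matrix. Because the evidence is qualitative, validate the test in 28-day 3D cultures, including a rejected lot.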